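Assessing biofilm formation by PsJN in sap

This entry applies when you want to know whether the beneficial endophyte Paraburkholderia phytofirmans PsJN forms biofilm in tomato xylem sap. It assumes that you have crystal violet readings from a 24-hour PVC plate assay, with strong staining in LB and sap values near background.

1. Withhold a negative verdict, because PVC lacks the vessel wall's cellulose.
2. Cover glass wells with 20 mg/mL carboxymethyl cellulose–dopamine containing 20 µL of 1 M NaOH per mL. Dopamine anchors this wall mimic.
3. Incubate overnight at 37°C, then rinse three times to remove loose polymer.
4. Repeat the assay on coated and uncoated glass, measuring growth to detect starvation.
5. Compare stained area against matching cell-free wells, since the coating may bind dye.
6. Trust your own controls. Severalfold gains are possible on glass, but the coating is untested for PsJN and on PVC.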